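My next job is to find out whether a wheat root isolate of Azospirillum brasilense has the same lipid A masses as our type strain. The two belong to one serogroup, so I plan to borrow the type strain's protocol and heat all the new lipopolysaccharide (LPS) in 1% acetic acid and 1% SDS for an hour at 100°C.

Relatedness doesn't guarantee cleavage. In another species, one strain resists this protocol, perhaps owing to its core sugars. Mine might too.

I'll first compare equal treated and untreated portions on a silver-stained gel, alongside the type strain. If the ladder persists, I'll try 2%, then 4%, of both reagents, sampling hourly through four hours at 100°C. Escalating also means comparing spectra with an independent preparation hydrolyzed in 1 M acetic acid, and checking the type strain for damage under the stronger conditions. The bulk gets the mildest treatment that erases the ladder.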